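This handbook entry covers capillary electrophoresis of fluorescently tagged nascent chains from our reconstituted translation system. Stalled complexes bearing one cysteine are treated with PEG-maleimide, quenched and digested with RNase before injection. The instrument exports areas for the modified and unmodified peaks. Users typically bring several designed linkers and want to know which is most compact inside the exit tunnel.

1. Scan each linker with cysteines 20 to 45 residues from the P site, in fives, extending until both a floor and a plateau appear. One site shows only accessibility.
2. Calculate modified area over total area, then divide by that linker's outer plateau. Extended chains can plateau below compact ones, so raw fractions can invert the ranking.
3. Report the interval where this ratio crosses one half. A crossing farther from the P site means more protected residues and greater compaction.
4. Include compact and extended references, because boundaries depend on the system.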